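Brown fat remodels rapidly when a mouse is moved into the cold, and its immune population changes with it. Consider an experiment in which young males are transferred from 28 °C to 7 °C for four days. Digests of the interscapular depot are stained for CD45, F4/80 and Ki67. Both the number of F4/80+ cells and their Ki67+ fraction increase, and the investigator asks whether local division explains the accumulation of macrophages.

A gate's cycling fraction is a weighted average, P = Σ(w × p), where w is each subset's share and p is its cycling fraction. This gate includes monocyte-derived dendritic cells, which express F4/80 and expand in the cold. Suppose they form 30% of it and cycle at 25%, while macrophages cycle at 1%. The gate reads 8.2%, yet about nine in ten cycling cells are dendritic.

Identity must therefore be settled before origin. Exclude eosinophils and monocytes, define macrophages by CD64 and MerTK together, and identify dendritic cells among the others by CD11c and MHCII, adding CD11b and CD209a. At both temperatures, count each population per depot and measure its labelling after two hours of EdU. Only a rise within macrophages supports macrophage proliferation.

Recruitment of macrophages alongside dendritic cell division is the likelier explanation, although it rests on transcripts from a single depot and time point, without tracing. The original stain supports only increased numbers and cycling of "F4/80+ myeloid cells".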